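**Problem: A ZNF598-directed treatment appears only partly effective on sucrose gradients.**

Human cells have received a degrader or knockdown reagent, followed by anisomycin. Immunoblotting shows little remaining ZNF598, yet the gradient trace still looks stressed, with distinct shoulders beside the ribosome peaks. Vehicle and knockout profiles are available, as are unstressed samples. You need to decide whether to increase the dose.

**Likely cause:** The shoulders are halfmers, which anisomycin produces even in ZNF598 knockouts. Expecting them to disappear makes complete inhibition look partial.

**Remedy:** Reanalyse before raising the dose. Record halfmers separately, and look for preserved polysomes with smaller rises in both 60S and 80S.

Integrate these three regions as fractions of total ribosomal absorbance, handling shoulders uniformly. For each, let Δ equal the value with anisomycin minus the value without it. Inhibition is 100 × (Δvehicle − Δtreatment)/(Δvehicle − Δknockout). Average the regions whose controls are clearly distinguishable across biological replicates, and check that they agree. A result near 100% means the treatment already resembles deletion. If the controls barely separate, run a time course starting near 500 nM anisomycin.

**Further checks:** Reduced ribosome loading can mimic inhibition, so follow up altered unstressed profiles with harringtonine runoff and puromycin labelling. Treat knockout cells too, where a specific effect should disappear.

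**Caution:** Support for this proposed score is limited to deletion in one neuroblastoma line. Confirm the pattern with your own controls.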